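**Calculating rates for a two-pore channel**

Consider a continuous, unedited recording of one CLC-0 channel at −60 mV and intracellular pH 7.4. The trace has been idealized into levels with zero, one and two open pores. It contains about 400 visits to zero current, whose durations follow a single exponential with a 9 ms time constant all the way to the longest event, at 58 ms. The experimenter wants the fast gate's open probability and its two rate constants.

Records of this kind need editing when the slow gate contributes closures, as it commonly does in Y512A. The sign is a tail of long zero-current dwells above the fast exponential. Left in, that extra time lowers the apparent open probability and opening rate, so events beyond about five time constants are excluded.

Here the distribution has no such tail. A longest dwell of 58 ms is expected among 400 fast closures averaging 9 ms. Keep every event and use the ordinary calculation.

Let T₀, T₁ and T₂ be the total times at each level, and let Nᵢⱼ count transitions from level i to level j. The fraction of time a pore spends open is Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂). Dividing openings by closed-pore time gives α = (N₀₁ + N₁₂)/(2T₀ + T₁). Dividing closings by open-pore time gives β = (N₂₁ + N₁₀)/(2T₂ + T₁).

Allow for missed events if dwells lie near the filter's dead time. Finish with the routine checks that the occupancies are binomial and that 1/(2α) is close to the zero-current time constant.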